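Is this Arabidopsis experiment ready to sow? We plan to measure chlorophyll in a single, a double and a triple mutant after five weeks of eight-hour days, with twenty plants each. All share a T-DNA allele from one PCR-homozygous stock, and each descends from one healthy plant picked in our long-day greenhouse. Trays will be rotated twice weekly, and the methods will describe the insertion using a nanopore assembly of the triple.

Best answer: Your assembly comes from one branch of a family, but you are asking it to describe three. A population that is uniform for a marker can still vary in ways the marker cannot detect, and whenever a branch starts from one individual, it may keep a different variant.

Here the marker is your genotyping PCR, which shows only that the insertion is present and the intact allele absent. Healthy greenhouse plants add little, because a difference can be invisible in long days and obvious in short ones. If only the double carried a neighbouring duplication that made it pale, you would overstate the knockout effect, and might even decide that the third mutation suppresses it.

Lines from one homozygous stock can differ by a large rearrangement right beside their shared T-DNA, probably because the stock held several versions. The evidence comes from one locus, so the frequency is unknown, but a clean triple does not clear the others.

Before sowing, record each line's founder and get long reads from all three, using the seed generation you will measure. Assemble the locus separately for each. Then plot depth over several hundred kilobases on both sides, divided by the genome-wide median. Expect about 1 normally, 1.5 for a heterozygous duplication and 2 for a homozygous one. If a variant appears, test whether paleness cosegregates with it, and rebuild the key genotype with an independent allele of the shared gene.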